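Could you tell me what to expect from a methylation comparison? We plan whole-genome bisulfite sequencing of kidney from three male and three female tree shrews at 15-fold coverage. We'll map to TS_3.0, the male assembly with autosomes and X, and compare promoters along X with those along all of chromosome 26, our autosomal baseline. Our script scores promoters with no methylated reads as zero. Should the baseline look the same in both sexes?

You're assuming that both groups own every stretch of DNA filed under a shared chromosome. Yet the animal behind the reference also had a chromosome that isn't on the list. When that happens, its sequence can be stitched into other chromosomes, and a difference in who carries the DNA looks like a difference in how it is regulated.

Your baseline is a known example. The first 3.1 Mb of chromosome 26 attracts reads only from males, as does X at about 4.54–6.14 Mb. Most of chromosome 26 should look similar between the sexes, but your script will turn missing female reads into zeros at its start. Any promoters methylated there in males will seem to be demethylated in females.

A reference without a Y can still hold megabases of it, even in an autosome, so establish linkage before comparing methylation. Your bisulfite reads will do. Normalise each animal to its autosomal depth and plot the sexes along every chromosome, since whole-chromosome averages hide these blocks. Keep uncovered sites in that plot, but record their methylation as missing.

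Flag windows where females have less than about 30% of male depth, and confirm them by male-specific PCR. Genuine Y can escape this threshold, so see where Sry falls and leave intermediate windows unassigned. Then remove the misplaced blocks from both your X set and your baseline.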